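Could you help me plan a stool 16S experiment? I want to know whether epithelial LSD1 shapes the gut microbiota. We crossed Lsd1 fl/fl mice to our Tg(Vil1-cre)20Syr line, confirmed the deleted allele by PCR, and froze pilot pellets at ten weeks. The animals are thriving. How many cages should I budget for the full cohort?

A pellet's community develops along the whole gut, under the influence of every crypt, including those that escaped Cre. With your driver, expect roughly 10-40% of the epithelium to retain LSD1. That tissue probably absorbs and secretes enough to mask the loss, since complete deletion brings poor weight gain and diarrhea. Your pilot could therefore mislead a power calculation, so settle the driver first.

1. Obtain Villin-Cre 1000 (JAX 021504). Cross it to fl/fl, then cross Cre-positive fl/+ offspring to fl/fl.
2. Stain duodenal, jejunal, ileal and colonic Swiss rolls from several knockouts for LSD1, with stroma as the positive control. Your PCR cannot show completeness.
3. Divide positive crypts by crypts scored, per segment and mouse. Expand only if this is near zero.
4. Repeat the pilot, weighing from two weeks and rescoring crypts at sacrifice. Budget cages from those data, expecting a quarter of pups to be knockouts.

Compensation is inferred and other labs report mixed results, so stain your present mice too and see whether this applies to your colony.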